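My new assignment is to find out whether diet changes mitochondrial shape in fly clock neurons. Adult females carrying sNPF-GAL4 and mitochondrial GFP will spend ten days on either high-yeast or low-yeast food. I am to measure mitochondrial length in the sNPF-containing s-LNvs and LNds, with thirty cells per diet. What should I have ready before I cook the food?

I need a real cell count first. The peptide maps promise six cells per hemisphere, but in females of at least one sNPF-GAL4 line, even strong, antibody-stained GFP marks essentially none. Ten days of feeding could give me nothing to measure.

I will put 40xUAS-mCD8::GFP under our driver and stain about five female brains for GFP, PDF and Timeless at zeitgeber time 20, scoring GFP only within identified clock neurons. Bright mushroom bodies will show that the cross and GFP stain worked. The diets start once a driver labels enough of these cells with my mitochondrial reporter too.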